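In 10 mM sodium chloride, beads bearing DNA designed to catch lead also retain cadmium and cobalt. The backbone and support bind indiscriminately. Mildly acidic magnesium chloride improves selectivity, probably by occupying those sites during loading and washing.

An acidic peptide can likewise remain inside a chromatograph and emerge with the next injection, inflating that reading. Adding the basic protein protamine reduces this, possibly by ion pairing. Both systems retain material unintentionally, depending on the surrounding liquid.

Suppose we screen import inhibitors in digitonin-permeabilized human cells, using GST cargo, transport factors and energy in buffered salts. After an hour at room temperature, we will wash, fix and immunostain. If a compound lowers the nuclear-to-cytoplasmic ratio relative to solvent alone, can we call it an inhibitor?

Cytoplasmic remnants correspond to the beads and the instrument. Cargo adhering to them lowers the ratio, so a compound that promotes adhesion could score as a hit.

Again the remedy lies in the liquid, although this additive must spare a membrane. Include 0.01% Triton X-100 in every well. Qualitative evidence puts it slightly ahead of 1% BSA against sticking, with import and antibody exclusion preserved. Verify, with and without each hit, that anti-PARP cannot reach nuclei when staining detergent is omitted, using 0.25% Triton as the positive control. Accept hits that reduce nuclear cargo while the envelope stays sealed.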